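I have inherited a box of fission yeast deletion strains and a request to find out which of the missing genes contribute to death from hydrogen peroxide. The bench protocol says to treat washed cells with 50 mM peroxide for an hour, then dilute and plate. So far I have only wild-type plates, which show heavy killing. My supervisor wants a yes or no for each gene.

I could put every strain through that protocol, but what would a no mean? Heavy killing tells me nothing about whether rescue is possible. In stationary budding yeast given glucose alone, a dose about ten times higher than necessary kills no more wild-type cells, yet can erase roughly three logs of protection. Peroxide also kills in different ways at different doses. I don't know that it masks rescue in fission yeast, so I need to check, and I can't borrow the glucose concentrations.

First, I'll fix culture age, density, temperature and exposure time. I'll treat wild type with twofold dilutions of fresh peroxide from 50 mM downward, plus a zero.

Second, I'll plot log survival against dose and find the lowest concentration that reaches maximal killing. This choice matters most. Empty plates can imitate a plateau, so I'll plate enough cells to count survivors. If there is no true plateau, I'll say so and carry forward several doses with measurable killing.

Third, I'll run every mutant beside wild type at the chosen dose and at 50 mM, using independent cultures and peroxide-free controls. Extra repeats at 50 mM wouldn't expose hidden rescue, and a strongly resistant control could survive while subtler effects vanished. Nor can I assume that a shorter exposure substitutes for a lower concentration.

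Fourth, I'll calculate S as CFU afterward divided by CFU beforehand, and protection as log10(S_deletion / S_wild type). I'll put a confidence interval on the difference in protection between doses, since significance at just one doesn't establish a difference.

Fifth, I'll measure leftover peroxide, in case apparent survivors simply cleared it, and follow up hits with reactive oxygen and propidium iodide staining.

My supervisor will get an answer for each dose. Deletions that help only at the lower one will be marked dose-dependent. For negatives, I'll write "no protection detected" with the concentrations and intervals, because modest effects could remain.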